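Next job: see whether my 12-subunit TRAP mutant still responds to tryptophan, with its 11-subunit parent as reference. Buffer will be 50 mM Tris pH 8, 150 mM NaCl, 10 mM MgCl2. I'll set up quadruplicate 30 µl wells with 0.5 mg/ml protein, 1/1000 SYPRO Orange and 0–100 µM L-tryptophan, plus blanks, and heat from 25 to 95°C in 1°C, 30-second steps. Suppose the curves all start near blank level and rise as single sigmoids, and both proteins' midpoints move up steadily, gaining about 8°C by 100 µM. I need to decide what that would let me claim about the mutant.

I'll start by counting sites. At roughly 8 kDa per subunit, 0.5 mg/ml gives about 60 µM tryptophan pockets for either ring. Much of my titration therefore has less ligand than sites, and free tryptophan could be well below what I add. A steady rise fits that, but different affinities could give similar shifts, so I can't read a Kd from the half-maximal concentration.

Could SYPRO Orange occupy the pocket? The curves start near blank, which suggests little binding to folded protein. The dye is also constant across wells, so competition would tend to shrink the tryptophan shift, and displacing it would still mean tryptophan binds. I can't see it manufacturing 8°C.

Tris loses roughly one pH unit by 65–70°C, but every well follows the same drift, and 100 µM tryptophan cannot perturb 50 mM buffer. Along with the roughly 2°C per minute ramp, that just makes my midpoints apparent values.

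I could claim that the 12-subunit mutant still binds tryptophan and is stabilised dose-dependently, by about as much as its parent under these conditions. I wouldn't extend that to equal affinity or cooperativity, and tryptophan-activated RNA binding would need its own assay.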